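A treatment can act on the machinery that reports its effect. Rapamycin, given to antigen-presenting cells to study antigen processing, can lower the response of T cells added later. Yet responses also fall with peptide that needs no processing, possibly because the drug carries over or weakens stimulation generally.

Likewise, bacterial promoters can look too weakly induced by oxidants when read through a reporter enzyme, probably because the enzyme or its production suffers. The shortfall differs between oxidants. In both cases, a change in the messenger may be passing for news about the process.

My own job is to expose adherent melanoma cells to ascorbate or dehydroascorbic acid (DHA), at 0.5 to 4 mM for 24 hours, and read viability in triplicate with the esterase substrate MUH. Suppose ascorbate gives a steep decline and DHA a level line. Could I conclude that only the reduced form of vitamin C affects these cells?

Esterase is my messenger, as the T cells and bacterial enzyme were, and the oxidants warn me that it may be faithful under one compound only. Those cases read low, but the known error here runs upward. In glioblastoma cells, MUH can stay level under DHA while sulforhodamine B (SRB) protein staining drops by up to half, although they agree for ascorbate. Extra esterase activity per cell is an untested explanation.

For melanoma this is only a suspicion, but I could be clearing an active compound. The level line is the result to confirm. I'll fix those wells immediately after MUH, stain with 0.4% SRB, and count sister wells, reporting no detectable effect only if these hold steady too.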